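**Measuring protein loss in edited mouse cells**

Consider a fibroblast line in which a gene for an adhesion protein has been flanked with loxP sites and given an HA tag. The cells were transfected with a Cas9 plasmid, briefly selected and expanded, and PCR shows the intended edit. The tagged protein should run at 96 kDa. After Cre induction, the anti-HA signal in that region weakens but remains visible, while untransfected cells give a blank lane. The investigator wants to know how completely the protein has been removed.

First establish whether the adhesion protein is the only HA-tagged protein in these cells. Some editing plasmids put HA on Cas9, and brief selection does not guarantee that its expression ends. In malaria parasites edited with pDC2-type plasmids, 3xHA-Cas9 can give a band near 168 kDa and a presumed breakdown product near 95 kDa. Untransfected cells lack Cas9, so their blank lane makes any such band look like the target. If an unresolved fragment is as bright as the target, complete loss appears to be a reduction of only half.

1. Read the plasmid map. If Cas9 has no HA tag, the ordinary comparison is sufficient. For future lines, choose untagged Cas9 or a different tag for the target.
2. If Cas9 carries HA, obtain fibroblasts expressing the same Cas9 and no other HA-tagged protein. This is the most important control. It must show full-length Cas9 on the blot, or it cannot reveal fragments.
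3. Load it beside the parent and the induced and uninduced edited cells, all grown to similar density. Confirm excision by PCR.
4. Run the gel far enough to resolve a few kilodaltons, and image the entire membrane. Full-length Cas9 in the edited cells is a warning, although the target may also be present.
5. Assign a band to the target if both controls lack it and it disappears after excision. A band shared with the Cas9 control and unaffected by induction probably comes from Cas9. Leave it out of the quantification.
6. If doubt remains, probe with anti-Cas9, which may miss a fragment, and test for retained plasmid by PCR. Overlapping bands require a target-specific antibody, another tag or a verified Cas9-free clone.

The parasite evidence is limited, and the fragment's identity is inferred. Persistence and fragment sizes may differ in fibroblasts, so use these checks on the actual line before starting a time course.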